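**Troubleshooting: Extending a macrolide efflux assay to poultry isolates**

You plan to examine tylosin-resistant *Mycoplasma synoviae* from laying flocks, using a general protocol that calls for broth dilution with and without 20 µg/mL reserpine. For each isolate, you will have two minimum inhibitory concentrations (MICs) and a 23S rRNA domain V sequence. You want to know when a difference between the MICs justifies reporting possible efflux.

These MICs arise because growing cells acidify the broth and turn its indicator. A well that keeps its color is scored as inhibited, whatever held the cells back. An additive that slows growth can therefore lower the apparent MIC and imitate efflux.

In *M. hyopneumoniae*, adding 20 µg/mL reserpine inhibits growth without antibiotic, while 5 µg/mL allows normal growth and still exposes large macrolide shifts. The likely culprit is reserpine, although its solvent has not been cleared. This is known for the ATCC 25934 lineage in one medium, so check for it in *M. synoviae* before running any MICs.

**Choose the dose.**

1. Set up replicate antibiotic-free cultures at 10⁶ CFU/mL in your assay broth, with 5, 10 and 20 µg/mL reserpine. Include a matching solvent control for each dose, untreated culture and sterile medium.
2. Compare colors when the untreated culture turns. That takes about 48 hours for *M. hyopneumoniae*, but follow your own organism's timing.
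3. If only reserpine wells lag, reserpine is responsible, and you should take the highest dose with no lag. If solvent wells also lag, reduce or replace the solvent and repeat. If nothing lags, 20 µg/mL is acceptable.
4. Verify normal growth at the selected dose by counting colonies daily for 96 hours.

**Run the comparison.**

5. Measure tylosin MICs with and without that dose, holding solvent constant.
6. Give every isolate reserpine-only, solvent-only and untreated controls. Reject its MICs unless these turn together.
7. Divide the MIC without reserpine by the MIC with it. A shift does not prove transport, and its absence does not exclude efflux.
8. Consult the sequence, since target mutations can accompany efflux. Report possible efflux when the ratio is reproducibly at least four at a dose the isolate tolerates.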